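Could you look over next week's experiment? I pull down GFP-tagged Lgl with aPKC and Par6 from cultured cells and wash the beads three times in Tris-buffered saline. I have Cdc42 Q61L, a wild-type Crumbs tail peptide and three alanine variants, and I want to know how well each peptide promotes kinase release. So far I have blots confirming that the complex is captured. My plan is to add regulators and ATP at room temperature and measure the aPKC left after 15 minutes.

First, load the washed complex with ADP. After isolation it behaves as mostly nucleotide-free, so ATP alone strips roughly four-fifths of the kinase within minutes. That bypasses the slow ADP departure that Cdc42 and Crumbs appear to accelerate, and all four peptides could look equally good.

Incubate the beads in 10 µM ADP, 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl2, and cool to 16 °C. Try 10–15 minutes and leave the ADP in, although both choices need verifying. Take time zero, add 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM peptide, and immediately add 100 µM ATP. Stay at 16 °C, separating and washing bead samples at 2.5, 5, 10 and 15 minutes. Normalize aPKC/Lgl to time zero and compare early slopes against ATP alone.

Before using the variants, confirm that loading suppresses ATP-only release and that wild-type regulators restore it. Include regulators without ATP too. Ranking variants this way is untested, so if they all tie, lower the peptide concentration, which may be saturating.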